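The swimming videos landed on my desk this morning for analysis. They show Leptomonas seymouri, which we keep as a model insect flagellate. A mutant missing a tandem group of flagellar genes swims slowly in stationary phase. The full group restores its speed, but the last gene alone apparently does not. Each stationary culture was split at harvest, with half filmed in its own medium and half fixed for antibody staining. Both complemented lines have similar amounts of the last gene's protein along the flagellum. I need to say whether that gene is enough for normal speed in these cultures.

Before trusting a negative complementation, I want to be sure that the cells being scored contained the protein. That would be uncertain if we had stained cells from a flask and then scored their behaviour in a bug. A change of environment can leave an add-back without detectable protein while its RNA persists, and I would then need staining from dissected guts.

Here each harvest supplied both the video and the slide. The filmed cells stayed in the medium where expression was confirmed, and their flagellar signal matches that of the line that recovers. I can go straight to the standard analysis.

I will track all lines with the same settings, calculate a median speed for each independent culture, and compare lines using cultures as the replicates. If the numbers confirm that the single-gene line remains slow while the full group restores speed, I will report that the last gene is insufficient for normal stationary-phase swimming in this mutant. The staining already in hand supports that statement.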